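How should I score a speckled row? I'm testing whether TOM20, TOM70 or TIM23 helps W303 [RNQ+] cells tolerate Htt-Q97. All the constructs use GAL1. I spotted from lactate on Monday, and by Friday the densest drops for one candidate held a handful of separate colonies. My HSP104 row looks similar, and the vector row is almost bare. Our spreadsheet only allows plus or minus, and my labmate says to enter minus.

Leave the entry open, because speckles that track a plasmid can be real rescue. Count them for several independent transformants and compare with vector at the same dilution.

Your candidate only starts being made when Q97 does, and most expressing cells have aggregates within about six hours. Few cells get protected that quickly, even by Hsp104. Given time in liquid galactose, protected cells can take over, probably as they shed Rnq1 seeds, though that explanation is largely inferred.

The deciding experiment is to add an overnight preculture in selective 2% galactose. Start with new transformants from one prion-positive stock, grown in lactate at 30°C, and keep uninduced portions for comparison. Adjust everything to the same OD and drop tenfold dilutions on selective galactose and glucose. Enter plus if the preinduced candidate repeatedly gives even growth beyond preinduced vector. Don't reject that set over weaker glucose drops, which also reflect overnight killing.

If Hsp104 remains patchy or vector grows, adjust the preculture length. Before trusting a plus, retransform and make sure Q97 is still expressed.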